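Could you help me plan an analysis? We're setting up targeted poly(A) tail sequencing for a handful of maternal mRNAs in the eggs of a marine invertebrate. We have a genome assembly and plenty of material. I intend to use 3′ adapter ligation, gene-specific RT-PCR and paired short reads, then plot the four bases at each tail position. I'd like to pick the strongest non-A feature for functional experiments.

A quick plot could present uridine contributed by the workflow as your best biological lead. In sea anemone c-mos and cyclin amplicons, uridine rivals adenosine at the first tail position, yet it is about ten times scarcer there in ribodepleted RNA-seq. Those amplicons probably overstate it.

1. Obtain ribodepleted RNA-seq from eggs of your species at the matching stage, using existing data or a fresh library made without adapter-anchored, gene-specific PCR. This is the essential step, because additional amplicon reads inherit their library's biases.
2. Merge your amplicon pairs and extract the bases between UTR and adapter, checking the junction on your assembly.
3. Find a few dozen junction-spanning RNA-seq reads per transcript, enough to distinguish nearly half from a few percent.
4. In both sets, divide each base's count by the number of tails reaching that position.
5. Compare the occurrence, abundance and placement of non-A bases, without making either method the standard.

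Choose your functional target from the features that agree, and report amplicon-only junction uridine as unresolved.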